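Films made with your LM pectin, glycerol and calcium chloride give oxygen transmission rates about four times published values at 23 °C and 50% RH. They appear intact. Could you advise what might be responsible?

The likeliest cause is that your films are more plasticised than the published ones, through extra glycerol or absorbed water. First, though, convert both results to permeability in the same units, since a 25 µm film transmits four times as much as a 100 µm one. Check also that the published test itself ran at 50% RH, as some films are conditioned there but measured dry.

If the gap remains, try 15 to 20% glycerol on pectin weight, or substitute sorbitol. Excess calcium chloride also attracts water, so reduce it if the films feel tacky. Condition for at least 48 hours and verify the humidity of both gas streams.

The next suspect is pinholes or edge leakage, which can affect films that look intact. Run three specimens in adhesive foil masks, alongside a PET reference. A high reference points to the seal or instrument, scattered replicates suggest defects, and consistently high values suggest formulation.

Defects often come from bubbles or from calcium gelling the mix locally. Add it slowly as a dilute solution at about 70 °C, degas while warm and dry on a level surface.

If values stay high, check the casting pH, since calcium chloride can lower it to about 3.5, leaving fewer ionised carboxyl groups to crosslink. If it is that low, try equimolar calcium propionate or acetate, which raise it. This may not help every formulation, so compare against chloride at 50% RH. Also cast a calcium-free control, which will show whether the calcium step is responsible. Send us those results with your recipe, thickness and lot number, since pectin grades also differ.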